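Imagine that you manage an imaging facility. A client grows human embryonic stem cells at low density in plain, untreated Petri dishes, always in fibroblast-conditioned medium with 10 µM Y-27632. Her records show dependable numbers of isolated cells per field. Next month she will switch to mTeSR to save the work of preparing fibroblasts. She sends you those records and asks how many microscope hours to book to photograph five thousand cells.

You could divide five thousand by her cells per field, and you would probably be booking time to photograph empty plastic. Ask first why her present cultures work. Y-27632 inhibits ROCK, myosin II activity falls, and the cells loosen their grip on each other. In conditioned medium, they also attach to untreated polystyrene and go on self-renewing, mostly alone. In mTeSR they fail to attach to it, probably because factors from the fibroblasts are missing.

So what do you tell her? She can keep her medium, or she can change the surface along with it and use poly-D-lysine. Would Matrigel do? It is a poor bet, since even her current recipe leaves colonies intact there.

Have her seed about 10,000 cells per square centimetre on poly-D-lysine, keep the inhibitor at 10 µM throughout, and image on day two or three. She should expect slightly slower growth and more clustering. All this comes from one laboratory, so count isolated Oct3/4-positive cells per field in a trial dish. Divide five thousand by that count, and multiply by your time per field.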